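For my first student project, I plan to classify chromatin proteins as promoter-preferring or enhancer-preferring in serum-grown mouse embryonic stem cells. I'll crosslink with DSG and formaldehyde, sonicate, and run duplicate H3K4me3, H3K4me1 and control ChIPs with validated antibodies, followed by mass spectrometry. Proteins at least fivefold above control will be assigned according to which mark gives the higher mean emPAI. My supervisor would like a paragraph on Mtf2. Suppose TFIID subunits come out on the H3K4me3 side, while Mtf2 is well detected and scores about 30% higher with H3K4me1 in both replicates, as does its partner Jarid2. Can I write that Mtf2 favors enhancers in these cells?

I have Mtf2 well detected and leaning the same way twice, so, assuming it clears the fivefold cutoff, background is an unlikely explanation. The antibodies are validated, and TFIID suggests that the H3K4me3 pull-down captures active promoters. A 30% difference is thin for emPAI, which is a coarse function of peptide counts, especially with two replicates. But even if I take the difference as real, I still need H3K4me1 to mean enhancer.

That is where I run into trouble. H3K4me1 also flanks promoters and is common at weakly active and bivalent ones. Mtf2 helps recruit PRC2 to unmethylated CpG islands, and in serum-grown embryonic stem cells its characteristic targets are bivalent developmental promoters. These carry H3K27me3 with modest H3K4me3 and often appreciable H3K4me1. Double-crosslinked, sonicated fragments can span several nucleosomes, so either antibody could recover Mtf2 from those sites.

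What ratio would I expect if Mtf2 sat only at such promoters? The H3K4me3 material will be dominated by strongly active promoters, where PRC2 is scarce, so Mtf2 could easily score slightly higher with H3K4me1 without occupying a single enhancer. Some poised enhancers do bind PRC2, but this measurement cannot separate them from bivalent promoters. TFIID doesn't rescue the inference, because it tests only the active class. Jarid2 doesn't either, since it occupies largely the same Polycomb domains and would inherit the same misclassification.

Writing that Mtf2 favors enhancers therefore carries a high risk of being wrong. I would report that it was recovered with both marks, slightly more with H3K4me1, which is compatible with its known binding at bivalent promoters, and I would name the categories by histone mark. Any claim about location should first be checked against existing Mtf2 ChIP-seq from serum-grown cells.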